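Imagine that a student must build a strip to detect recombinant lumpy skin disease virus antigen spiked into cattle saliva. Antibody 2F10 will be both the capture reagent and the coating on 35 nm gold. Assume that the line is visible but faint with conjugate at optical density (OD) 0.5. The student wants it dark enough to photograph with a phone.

Will moving to OD 2 help?

No. With 2F10 on both sides, more conjugate dims the line, as does more antibody per particle.

How should the student choose the dose?

Same-clone strips behave differently in different labs, so the student should test OD 0.5–8 against 0.5–2 times the minimum salt-stabilizing loading, at one volume, with blanks throughout.

Which change should help most?

Capturing another epitope with 2C6 roughly triples the best same-clone signal. The student should titrate that combination and switch once its blanks run clean.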